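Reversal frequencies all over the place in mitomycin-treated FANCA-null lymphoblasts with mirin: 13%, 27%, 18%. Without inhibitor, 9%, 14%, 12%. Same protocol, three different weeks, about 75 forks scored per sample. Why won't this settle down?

Probably nothing is wrong, because this is about the scatter that 75 forks gives you. At a true frequency of 19%, sampling alone produces values from roughly 10% to 28%, and your extremes represent only about 10 versus 20 molecules. Mirin also raised reversal in all three experiments, averaging 19% against 12%, which is encouraging though not yet conclusive.

I'd tackle the possible causes in this order.

1. Counting noise could explain all of it. Score more molecules from your existing grids, fixing the target beforehand at about 200 per sample, which narrows the 95% margin from nine points to between five and six.

2. Borderline calls matter when each fork is worth 1.3 points. Shuffle and blind the images from all three weeks, then have a second person score them using agreed junction criteria.

3. Treatment may have varied a little, since week two was highest in both arms. For future runs, use fresh mitomycin and single-use mirin aliquots, and treat cells at the same density, around 500,000 per ml.

If the values converge with more counting, you're done. If week two stays high, compare its culture records and psoralen crosslinking, and add a fourth paired experiment. Either way, plot the pairs by week and analyze the raw counts by logistic regression with week as a blocking factor.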